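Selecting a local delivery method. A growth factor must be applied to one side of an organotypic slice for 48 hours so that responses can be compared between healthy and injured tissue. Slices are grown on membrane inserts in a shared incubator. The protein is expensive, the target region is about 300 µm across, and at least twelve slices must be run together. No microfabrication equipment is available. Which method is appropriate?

Use protein-soaked beads placed at the edge of the target. They need very little protein, and twelve slices can run without pumps or tubing.

- Choose beads 100 to 150 µm across, using heparin beads for heparin-binding factors and Affi-Gel Blue otherwise.
- Soak about 30 washed beads in 5 µl of protein, starting at 100 µg/ml, for an hour in a humid dish.
- Rinse briefly and place one per slice with fine forceps, at a consistent distance from the injury or equivalent healthy site.
- Keep medium below the membrane and remove surface liquid, which spreads protein and floats beads away.
- Give both healthy and injured slices BSA bead controls, on separate inserts.

Pilot a few slices first, staining for an early response such as phospho-ERK, if appropriate, to confirm that the far side stays quiet. Lower the loading if activation is too broad, or replace beads at 24 hours if it fades. Photograph their positions daily and measure responses against distance, as injury may alter spread as well as sensitivity. It might also change how fast beads empty, so if responses differ, stain for the factor at an early time and at 48 hours, and compare groups when signal just inside the bead edge still matches.

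If beads will not stay put, anchor them with a tiny drop of collagen. A small protein-loaded agarose block against the slice is better when the factor loads poorly onto beads or you need to expose a whole edge.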